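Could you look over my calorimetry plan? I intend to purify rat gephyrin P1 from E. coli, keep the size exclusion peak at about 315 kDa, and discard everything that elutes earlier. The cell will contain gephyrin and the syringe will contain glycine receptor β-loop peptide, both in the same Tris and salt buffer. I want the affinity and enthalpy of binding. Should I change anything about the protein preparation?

Keeping only the trimer peak is standard practice, and its weakness appears when the partner is SH3-lacking collybistin. Lipid-free trimers form no complex with that protein that size exclusion can detect, so such work calls for the higher oligomers or added brain lipids.

Your syringe holds the glycine receptor β-loop, however, and trimers are suitable for binding it. You need neither the earlier fractions nor lipid. Match the buffers carefully, run a peptide-into-buffer blank for the heat of dilution, and titrate your trimer pool as planned.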